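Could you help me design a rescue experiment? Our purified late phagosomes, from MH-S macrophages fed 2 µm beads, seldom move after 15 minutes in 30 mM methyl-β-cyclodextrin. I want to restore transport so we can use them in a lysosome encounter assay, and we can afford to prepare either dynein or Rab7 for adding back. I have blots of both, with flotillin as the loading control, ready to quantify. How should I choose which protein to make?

Hold off on both until you know what each phagosome has lost. Your treatment is likely to remove about half the flotillin and Rab7, leaving dynein bound but more evenly spread. Each normalized value is the target's retained fraction over the reference's. Rab7 would thus look untouched (0.5/0.5 = 1), and dynein would seem doubled against either protein (1/0.5 = 2). The evidence across labs is inconsistent, so confirm this before spending anything.

1. Redo the inventory, since it largely decides your choice. Use a bead standard curve at 600 nm to load equal organelle numbers from 0, 10, 20 and 30 mM treatments. Quantify the three proteins independently within linear detection, and stain with filipin to confirm depletion. Accept a loading control only if it stays level.

2. Look at the dynein. Have someone unaware of the conditions trace its confocal immunostaining around at least 20 phagosomes in each. Averages should mirror the blot. A preserved average with less standard deviation along the trace suggests dispersed clusters, although you won't resolve single motors.

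3. Characterize the defect. Score the proportion moving, velocity, and time above half-maximal load in an optical trap, matching stall forces. Infrequent movement and brief stalls at full speed imply a teamwork problem. Give motor-coated beads the same exposure to rule out direct inhibition.

4. Test dispersal by itself with purified lipophosphoglycan, verifying that cholesterol, Rab7 and dynein persist. Cyclodextrin changes clustering and Rab7 together, so it cannot distinguish them.

If dynein is retained, there is no shortage of it to correct. If dispersal alone stops transport, Rab7 alone may not rescue it, and I would try restoring cholesterol first. If dispersal is harmless, Rab7 becomes the better candidate. Remeasure retention if you lengthen the treatment or move into cells.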